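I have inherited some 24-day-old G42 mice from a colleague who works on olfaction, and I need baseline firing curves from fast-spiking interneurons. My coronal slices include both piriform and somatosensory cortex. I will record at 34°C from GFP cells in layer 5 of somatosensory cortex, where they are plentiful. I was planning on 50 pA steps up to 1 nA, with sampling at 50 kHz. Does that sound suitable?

Yes, go ahead. A reporter's usual physiology becomes doubtful when you leave the region where it was characterized, particularly if labeling turns sparse or shifts layers. Your cells are in neocortex, where G42 is established as a marker of fast-spiking parvalbumin neurons. Expect about 65 MΩ, spikes 0.4 ms wide and peak rates around 200 Hz with little adaptation. Each 50 pA increment gives roughly 3 mV, and 50 kHz resolves the spikes well. Balance the bridge, run your series and plot firing rate against current.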